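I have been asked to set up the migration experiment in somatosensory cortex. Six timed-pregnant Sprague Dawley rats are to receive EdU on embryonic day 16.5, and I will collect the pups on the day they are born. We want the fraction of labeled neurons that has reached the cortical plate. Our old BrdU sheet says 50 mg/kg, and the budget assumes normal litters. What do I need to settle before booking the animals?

The dose comes first, because I can't carry that number over. With EdU, going beyond 25 mg/kg means fewer pups at birth, most likely through toxicity. At 50 mg/kg I would be budgeting for animals I might never get.

A single 25 mg/kg injection leaves litters close to normal and still marks the neurons generated that day. That holds for Sprague Dawley rats injected from day 12.5 through 17.5 and examined at birth, so my design fits.

I'll stagger the six dams and use the first two as a check, comparing their live births with our untreated records and staining one pup apiece.

If nuclei are dim even where day 16.5 neurons ought to be, I'll troubleshoot the stain, beginning with fresh click buffer, before touching the dose. If they are bright but the litters are small, I'll try 10 mg/kg beside vehicle-injected dams to help distinguish dose from handling, though I can't count on that giving more pups.

I'm writing 25 mg/kg, once, into the protocol. If both checks pass, the other four get the same.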